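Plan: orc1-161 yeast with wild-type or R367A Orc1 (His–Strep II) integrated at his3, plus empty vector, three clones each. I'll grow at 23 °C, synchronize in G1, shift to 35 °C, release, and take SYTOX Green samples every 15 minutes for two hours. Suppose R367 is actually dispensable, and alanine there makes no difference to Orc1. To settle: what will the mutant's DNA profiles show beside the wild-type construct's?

The R367A profiles should match those of the wild-type construct, within ordinary clone-to-clone variation. Both should start as a 1C peak, move through intermediate DNA contents and reach 2C on the same schedule. As a rough guide, expect S phase to begin 15 to 30 minutes after release and be largely complete by 45 to 60 minutes. A 1C peak may return later as cells divide and lose synchrony.

At 35 °C the Orc1-161 protein fails, so maintaining licensed origins depends on the integrated copy. If alanine at 367 makes no difference, the mutant will assemble into ORC, bind origins and support MCM loading just as well as wild type. The same number of origins should fire with the same timing.

Could the His–Strep II tag impair Orc1 and confuse this? Both constructs carry the same tag at the same locus, so any cost would delay both equally. Creating a difference would require the tag to make R367 matter, which goes against the assumption that the substitution is neutral. Erasing the useful comparison would require it to nearly abolish Orc1 function, which is unlikely for a small tag and would be obvious because the wild-type construct would resemble empty vector. The tag does not change the prediction.

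Empty vector shows how much replication occurs without rescue. Those cells should stay near 1C or progress slowly and incompletely, depending on how thoroughly the time at 35 °C before release removes existing licensing. Their lag is what makes matching profiles in the other two strains evidence of rescue.

For the comparison, overlay the histograms at each time point and plot mean DNA content against time for each clone. An occasional offset of one sample can come from release timing, but R367A should show no consistent delay in entering or finishing S phase.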